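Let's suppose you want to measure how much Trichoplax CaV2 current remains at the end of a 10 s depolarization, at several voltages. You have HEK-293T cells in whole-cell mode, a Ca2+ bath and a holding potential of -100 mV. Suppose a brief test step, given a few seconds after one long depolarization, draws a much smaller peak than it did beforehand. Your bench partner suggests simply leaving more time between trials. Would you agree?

The detail a channel physiologist picks out is that Ca2+ is carrying the current, and that the small response comes only seconds after a very long depolarization.

Why does the ion matter? Put this same channel, in these same cells, into Ba2+, and its peaks get smaller from one ordinary pulse to the next. Resting for 60 s at -100 mV doesn't prevent it, and a current-voltage curve comes out distorted. In that situation you give 50 ms at -200 mV before every test step, and you get a steady current, smaller than the one you would have started with.

In Ca2+, however, ordinary test pulses give stable currents with 30 s rests. What you have done is keep the membrane depolarized for ten seconds and then ask the channels to open again almost at once. Many are still inactivated. This is ordinary inactivation, and the channel recovers from it fully in a little over two minutes. Your partner has the right idea.

So here is how you proceed. First, hold at -100 mV and give a brief step, say to +10 mV, to establish the rested peak. Second, after the normal rest, apply your 10 s depolarization, and measure both its peak and the current remaining at the end. Third, return to -100 mV and allow the full recovery time, a little over two minutes. Fourth, repeat the brief step to see that the peak is back at its rested size. Then rest again, move to the next voltage and go through the same cycle. Finally, for each long pulse, divide the current at the end by the peak, and plot that fraction against voltage.

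Each trial now starts from recovered channels, which is what your measurement requires. Leave the waveform as it is and lengthen the wait.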